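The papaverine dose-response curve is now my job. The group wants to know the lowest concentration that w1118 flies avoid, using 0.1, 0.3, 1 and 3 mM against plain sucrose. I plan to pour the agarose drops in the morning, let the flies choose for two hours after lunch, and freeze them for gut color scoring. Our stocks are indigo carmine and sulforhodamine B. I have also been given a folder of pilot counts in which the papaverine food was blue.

Simply extending the pilot could give me a curve that overstates avoidance, along with plates wrongly rejected for low feeding. Indigo carmine has been seen to become less visible over time in papaverine food. Flies that ate only the blue food can then pass for nonfeeders, while those that sampled both can pass for eaters of plain sucrose alone. Adding an equal number of reversed plates would still leave half the bias.

I will treat the pilot's avoidance as a likely overestimate and its participation as a minimum, and leave it off the curve. Relabeling its blank flies would not recover the mixed feeders hidden among the red ones. Nor can I correct it by dose, since the observation is qualitative and I have no rate or dose dependence to work from.

First, I will make every papaverine concentration with sulforhodamine B at 0.5 mg/mL, and the plain sucrose with indigo carmine at 0.25 mg/mL. I will alternate where the drops sit, but never exchange the dyes.

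Second, I will include plates with plain sucrose in both colors. Without that baseline, a slight dislike of the red dye could look like avoidance of my lowest dose.

Third, I will set aside food containing each dye, with and without 3 mM papaverine, and inspect it at pouring and again when the afternoon assay ends.

Fourth, I will give spare flies a single dyed food each and dissect them. Pale guts might just mean small meals, so I will judge them against the food I set aside.

Finally, I will record participation for each plate as colored flies over total flies, requiring 50% or more. For passing plates I will plot (red − blue)/(red + blue + purple) against dose, and look for where it drops below the baseline from the dye controls.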